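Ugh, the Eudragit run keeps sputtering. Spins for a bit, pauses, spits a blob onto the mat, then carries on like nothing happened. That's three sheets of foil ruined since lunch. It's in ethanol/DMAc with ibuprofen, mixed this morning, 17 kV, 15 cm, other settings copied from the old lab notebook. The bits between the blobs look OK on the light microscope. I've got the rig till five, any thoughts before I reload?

My best bet is that the flow is outrunning the jet, so a drop builds and flies off. Watch the tip for five minutes over scrap foil, and discharge before touching it.

1. If the drop swells before each spit, cut the flow by a third, then add 1 to 2 kV if needed.
2. If a skin forms, ethanol is drying at the tip. Fit a fresh needle and wipe it regularly, adding a little DMAc if it persists.
3. If liquid arrives in surges, purge bubbles and check that the pump's syringe diameter matches yours, especially with copied settings.

Keep the solution, since the fibers between blobs look fine. Wait for ten clean minutes before using good foil. If five is looming, collect in short runs, wiping between them.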